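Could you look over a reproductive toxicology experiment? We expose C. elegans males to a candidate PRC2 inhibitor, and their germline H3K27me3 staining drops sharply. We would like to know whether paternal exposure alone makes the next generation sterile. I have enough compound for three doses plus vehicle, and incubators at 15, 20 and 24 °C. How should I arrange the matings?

Most people would reach for fog-2 females and rear the broods at 20 °C. Your compound could then look harmless even if it stripped the mark completely. Sterility from unmarked sperm is reported only with a particular mother, one heterozygous for mes-3 and homozygous for fem-2(ts).

Obtain mes-3(bn35)/hT2-GFP; fem-2(b245ts) and grow it at 15 °C. Place L4s at 24 °C, then pick their fluorescent daughters and make sure they cannot self.

Before spending compound, cross these females to nonfluorescent sons of heterozygotes from the cool stock, with fluorescent brothers as controls. Keep matings and broods at 15 °C. Expect most offspring of the mutant fathers to be sterile, and few of the controls. That includes heterozygous offspring, so if they are fertile, examine the mothers and incubators before crediting their good mes-3 copy.

Next, add dosed and vehicle males on drug-free plates, in three independent experiments, comparing like offspring genotypes.

Little evidence exists on substitute mothers, so validate any alongside these. A positive result would show a paternal effect in sensitized worms, without establishing harm to wild-type animals.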